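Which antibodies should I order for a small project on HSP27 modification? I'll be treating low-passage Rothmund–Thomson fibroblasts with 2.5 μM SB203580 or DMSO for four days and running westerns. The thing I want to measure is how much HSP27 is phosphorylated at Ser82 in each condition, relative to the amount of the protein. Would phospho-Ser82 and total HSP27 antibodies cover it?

Those two will cover it. Trouble arises when people use phospho-HSP27 to decide whether SB203580 is working in young, dividing Rothmund–Thomson cells. At your dose the signal persists despite loss of activated MK2, so that question calls for a total MK2 blot.

You are asking about HSP27 phosphorylation itself, which an MK2 band cannot measure. An unchanged signal would be a valid answer for you, and would not imply a failed drug. Order both antibodies, divide the phospho-Ser82 signal by total HSP27, and compare treated cultures with DMSO.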